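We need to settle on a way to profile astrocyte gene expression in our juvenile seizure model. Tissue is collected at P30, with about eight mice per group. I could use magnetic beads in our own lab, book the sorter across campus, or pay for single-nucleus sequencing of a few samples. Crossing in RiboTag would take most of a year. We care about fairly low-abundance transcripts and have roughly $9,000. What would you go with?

I'd use ACSA-2 magnetic beads and bulk RNA-seq on every mouse, which preserves replication and detects scarce transcripts better than single-nucleus sequencing.

- Dissociate with papain, remove debris and myelin, and deplete with anti-O4 beads before ACSA-2 labelling, as oligodendroglia can co-purify heavily at this age. Then use two successive columns. Add transcription inhibitors, since dissociation induces the same immediate early genes as seizures.
- Sequence low-input libraries to 40 to 50 million read pairs each. Sixteen should cost roughly $5,000 to $7,000, leaving money for reagents.
- Pilot both conditions, checking Aldh1l1, Cx3cr1, Mbp and Snap25 by qPCR and O4 by flow cytometry, because gliosis can change purity and mimic differential expression.

Book the sorter if contamination persists, and choose single-nucleus sequencing only if astrocyte subpopulations become the main question. RiboTag isn't worth the wait. Process both groups each day, at a consistent interval after seizures.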